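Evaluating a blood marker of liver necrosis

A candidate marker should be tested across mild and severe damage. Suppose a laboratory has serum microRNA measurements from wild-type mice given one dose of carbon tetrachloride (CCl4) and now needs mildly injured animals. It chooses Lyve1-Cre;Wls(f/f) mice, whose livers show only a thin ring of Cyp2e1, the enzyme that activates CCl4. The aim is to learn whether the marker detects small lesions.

These mice may have no lesions to detect. Losing endothelial Wnt secretion before a single dose can prevent detectable injury despite residual Cyp2e1 staining, so a negative marker result could be correct. Other zonation mutants show reduced or unchanged injury. Assign severity by measuring ALT/AST and necrosis in each genotype alongside identically dosed controls. Include an early bleed, because the limited evidence leaves transient damage possible. To follow the marker through repair without Wls, give CCl4 first, then delete with an inducible driver, and verify comparable initial injury.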